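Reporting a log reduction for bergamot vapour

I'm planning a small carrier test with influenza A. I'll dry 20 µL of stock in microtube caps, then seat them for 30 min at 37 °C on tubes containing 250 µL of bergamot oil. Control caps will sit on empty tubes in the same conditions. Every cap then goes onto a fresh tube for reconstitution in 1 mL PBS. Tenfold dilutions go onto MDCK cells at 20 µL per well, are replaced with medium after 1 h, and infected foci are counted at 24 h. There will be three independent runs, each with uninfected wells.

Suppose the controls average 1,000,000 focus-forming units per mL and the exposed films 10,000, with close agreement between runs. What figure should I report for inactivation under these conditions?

Your counts differ a hundredfold, so the question is whether anything besides inactivation could produce that gap. Drying, warmth and recovery losses are shared by the control caps and should largely cancel.

The alternative I would consider is that oil components absorbed by the film or cap reach the MDCK cells and suppress focus formation. This could affect the exposed samples more, because you count them at a lower dilution. At 10,000 focus-forming units per mL, a 20 µL inoculum gives about 200 foci undiluted and 20 at the first tenfold dilution, whereas the controls give 20 at a thousandfold dilution.

To explain the gap, though, carryover would have to prevent 99% of infections, and even halving the count would shift the result by only 0.3 log. The film never touches liquid oil, the cap moves to a fresh tube, and the main volatiles dissolve poorly in water. Whatever the small film retains is dispersed in 1 mL, diluted further for most wells and removed after an hour. Toxicity on the required scale is therefore unlikely. Intact monolayers and counts that fall roughly tenfold with each dilution would confirm this from the plates you already have.

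Report a 2.0 log10 reduction, or 99% inactivation, of dried influenza A after 30 minutes of bergamot vapour exposure at 37 °C, relative to matched unexposed carriers. Calculate the log reduction for each run and give the mean and spread of the three.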